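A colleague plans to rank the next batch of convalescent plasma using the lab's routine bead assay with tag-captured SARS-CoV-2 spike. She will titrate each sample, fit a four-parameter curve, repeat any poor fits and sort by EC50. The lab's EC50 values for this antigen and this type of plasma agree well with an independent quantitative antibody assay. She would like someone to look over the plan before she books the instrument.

The thing to ask of a plan like this is whether EC50 actually follows antibody level. In bead assays of plasma against tag-captured spike, it can agree weakly or not at all with an independent measurement, probably because curves level off at very different heights and a midpoint takes no account of that. Where that happens, samples should be ranked by their signal over empty beads at one dilution, such as 1/100, or by area under the curve.

Her plan already answers the question. EC50 agrees well with an independent quantitative assay for the very antigen and sample type she will use. That is the comparison that would expose the ranking problem, and it shows the problem to be absent in her assay. Repeating poor fits also keeps unreliable midpoints off the list.

She has no need to change the readout or run another pilot. She should book the instrument, include her usual controls, and rank the batch by EC50 as planned.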